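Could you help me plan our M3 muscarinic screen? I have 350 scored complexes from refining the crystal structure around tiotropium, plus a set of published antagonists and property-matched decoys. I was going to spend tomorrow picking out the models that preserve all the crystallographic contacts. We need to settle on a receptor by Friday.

How faithfully a complex preserves crystal contacts does not reliably predict how its empty pocket screens. A model missing a canonical contact may recognize other antagonists best, while a faithful one may trail the crystal.

Spend tomorrow this way instead. Compute per-residue interaction fingerprints for roughly 25 top-scoring complexes, whatever their poses. Divide them into several clusters by Jaccard distance and select the highest scorer in each, counting singletons. Dock your antagonists and decoys into those and the crystal. On Friday, adopt whichever retrieves antagonists earliest, provided it also succeeds on withheld ones.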